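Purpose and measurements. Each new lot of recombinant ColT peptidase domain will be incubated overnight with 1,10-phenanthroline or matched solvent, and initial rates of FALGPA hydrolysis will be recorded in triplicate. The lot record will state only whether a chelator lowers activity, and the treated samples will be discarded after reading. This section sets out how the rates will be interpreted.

The identity of the chelator would be a concern if metals were to be restored, since zinc with calcium revives this domain after overnight EDTA but not after phenanthroline. That outcome varies between laboratories and would call for a local comparison. Our endpoint, however, is inhibition alone, and both compounds lower activity. We will therefore retain phenanthroline, divide the mean treated rate by the mean solvent rate, and report the ratio with its confidence interval. A clear reduction, even a partial one, will be recorded as sensitivity to chelation.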